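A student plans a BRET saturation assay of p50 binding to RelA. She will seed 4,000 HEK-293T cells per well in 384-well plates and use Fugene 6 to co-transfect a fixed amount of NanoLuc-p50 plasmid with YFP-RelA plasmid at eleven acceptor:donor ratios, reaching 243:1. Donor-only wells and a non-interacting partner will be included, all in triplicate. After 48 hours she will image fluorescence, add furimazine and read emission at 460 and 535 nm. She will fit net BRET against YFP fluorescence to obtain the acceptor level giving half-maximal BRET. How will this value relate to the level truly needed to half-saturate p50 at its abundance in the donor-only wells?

Net BRET reports the fraction of donor bound to acceptor. For simple 1:1 binding, half-saturation requires a total acceptor concentration of Kd plus half the donor concentration, so fitting against YFP alone assumes that donor abundance stays constant.

Fixing the donor plasmid does not ensure this. Co-transfected plasmids share delivery, transcription and translation capacity, and at up to a 243-fold excess of acceptor plasmid, NanoLuc-p50 expression is likely to fall substantially. That would hardly matter if p50 were far below Kd, but p50 and RelA dimerise tightly and are overexpressed, so p50 abundance should largely set the RelA requirement. As p50 falls along the series, less RelA is needed to occupy it.

Her fitted value will therefore probably underestimate the level needed to half-saturate p50 at its donor-only abundance. The size of the error depends on how far p50 has fallen near the midpoint. She should compare luminescence with the donor-only wells, allowing for energy transfer, and fit against the measured YFP:NanoLuc ratio.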